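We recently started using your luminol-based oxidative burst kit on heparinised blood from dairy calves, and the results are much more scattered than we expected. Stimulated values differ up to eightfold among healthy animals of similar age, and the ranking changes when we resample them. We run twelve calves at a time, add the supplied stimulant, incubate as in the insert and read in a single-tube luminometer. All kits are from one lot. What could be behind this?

The likeliest cause is timing. The light signal rises and falls over minutes, so if you stimulate twelve tubes together and read them one by one, each calf is caught at a different point on the curve. Tubes also cool while they wait. Add the stimulant at staggered intervals, say one minute apart, so every tube has exactly the same incubation, and keep each at 37 °C until it is read. Better still, read each tube every five minutes for 30 to 45 minutes, in smaller groups, and use the area under the curve.

The next candidate is neutrophil number, which can differ severalfold among healthy calves and shifts with handling or mild infection. Get a differential count on each sample and express the response per neutrophil. Check haematocrit too, since haemoglobin absorbs the light.

Sample handling can add more scatter. Hold blood at room temperature, keep the delay from bleeding to assay consistent and ideally under two hours, and sample at the same time relative to feeding. Invert the blood gently just before pipetting, reject samples with clots, and prepare the stimulant fresh, mixing it between additions if it is a suspension.

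To tell these apart, run one calf's blood as twelve replicates exactly as you do now, and plot the results in reading order. A trend points to timing or temperature, while random scatter beyond roughly 15% points to mixing or pipetting. Tight replicates point to the calves or to sample collection and storage, so look at counts and delays next. Plotting your existing results against reading order may give you a clue today.

Some spread will remain, as calves do vary, so include an unstimulated tube for each and use repeat baselines when comparing individuals. If replicates still disagree after staggering, send us the raw readings, timings, lot number and luminometer model so we can check the reagents and setup.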